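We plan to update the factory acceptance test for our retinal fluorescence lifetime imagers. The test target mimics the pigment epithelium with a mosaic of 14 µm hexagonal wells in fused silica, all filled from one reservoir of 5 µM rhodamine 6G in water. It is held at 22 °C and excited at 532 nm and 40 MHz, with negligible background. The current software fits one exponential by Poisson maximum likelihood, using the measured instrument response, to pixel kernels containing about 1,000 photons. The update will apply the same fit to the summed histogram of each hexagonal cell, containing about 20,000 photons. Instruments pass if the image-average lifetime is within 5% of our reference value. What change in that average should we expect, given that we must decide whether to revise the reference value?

My first thought is that pooling photons should improve precision without moving the average, but I need to check whether anything else changes with it.

Could the smaller photon count be biasing the present result? That would worry me with least squares weighted by observed counts, but this is Poisson maximum likelihood. Its relative bias is of order one over the photon count, so roughly 1/1,000 = 0.1% now and 1/20,000 = 0.005% afterward. Even several times that is far inside 5%.

Could summing a cell mix different decays? In real pigment epithelium it could, and fitting a mixture need not give the average of separate fits. Here every well holds the same solution at the same temperature, and dilute aqueous rhodamine 6G is essentially monoexponential. Dye adsorbed on silica might decay differently, but I would expect a small contribution, already present in the kernels. With a uniform lifetime, weighting by cells instead of kernels also changes nothing.

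What about decay left over from the previous pulse? The period is 1/(40 MHz) = 25 ns, and the lifetime is about 4 ns, leaving exp(−25/4), or about 0.2%. That is small and common to both methods. Background is negligible, so including dim well edges adds no appreciable offset.

Might 20,000 photons cause more pile-up? No, because pile-up depends on photons per pulse, which summing afterward does not alter. Likewise, an imperfect instrument response may become more visible in the residuals, but it should shift both fits almost equally.

I therefore expect essentially no change, on the order of 0.1% or less, with individual estimates becoming about √(20,000/1,000) ≈ 4.5 times more precise. I am highly confident of this, and I would keep the existing reference value.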